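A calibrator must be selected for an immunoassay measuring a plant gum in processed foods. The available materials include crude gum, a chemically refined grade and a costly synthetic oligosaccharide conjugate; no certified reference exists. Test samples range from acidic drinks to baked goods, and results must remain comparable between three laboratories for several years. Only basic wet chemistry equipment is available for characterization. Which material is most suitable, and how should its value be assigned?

The refined grade is the best choice, provided refining has preserved the epitope. Confirm this by checking that its dilution curve parallels those of several crude lots and extracts of gum-containing foods. If it fails, use a pooled, clarified crude gum. The conjugate is best kept for checking antibody lots, since its epitope presentation differs from that of the gum.

Buy one lot large enough for the whole program, homogenize it and assign its value by dry mass, corrected for ash. Have each laboratory determine moisture and ash in triplicate on separate days, then adopt the mean with its uncertainty. Cross-check stock solutions by phenol-sulfuric acid assay against a sugar mixture matching the gum. Report results as milligrams of reference gum equivalents per kilogram of food.

Store the powder sealed and dry at −20 °C, and distribute single-use frozen aliquots at about 1 mg/mL from one laboratory. Keep a reserve at −80 °C for annual stability checks, and calibrate every replacement directly against this original to prevent cumulative drift.

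Acid and baking can destroy epitopes or reduce extraction, which no calibrator corrects. Measure recovery for each food type with gum added before processing, and compare with gum added to the final extract to distinguish losses from assay interference. All three laboratories should share one extraction protocol, antibody lot, and drink and baked control samples.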